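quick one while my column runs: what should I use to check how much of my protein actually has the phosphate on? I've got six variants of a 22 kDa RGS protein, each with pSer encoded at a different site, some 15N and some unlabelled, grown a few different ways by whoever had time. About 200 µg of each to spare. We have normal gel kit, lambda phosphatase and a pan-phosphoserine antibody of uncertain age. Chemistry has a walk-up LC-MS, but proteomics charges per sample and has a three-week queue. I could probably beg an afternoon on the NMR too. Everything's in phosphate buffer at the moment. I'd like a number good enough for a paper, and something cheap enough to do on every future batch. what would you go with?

I'd use walk-up intact LC-MS for the paper and Phos-tag gels for every batch, checking one against the other on these six.

- For MS, desalt about 10 µg to remove the phosphate buffer, whose +98 Da adducts confuse things. Divide the deconvoluted +80 Da peak area by the total for all forms, including misreads such as glutamine (+41 Da from serine). Run lambda-treated controls, especially as incomplete 15N labelling shifts and broadens peaks.
- For gels, start with 10 to 12% acrylamide, 50 µM Phos-tag and 100 µM MnCl2. Load 1 to 2 µg with and without lambda, then quantify Coomassie bands. Shifts vary by site, so each variant needs its own control.

Exchange into Tris or HEPES without EDTA first, because phosphate inhibits lambda and disturbs Phos-tag. Skip the antibody and NMR, and save proteomics for confirming sites if needed.

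If a 15N batch reads low, ask how it was grown. RF1-deficient hosts can misread amber heavily after dense transfer into minimal medium, so try low-density, warm expression in complete labelled medium.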